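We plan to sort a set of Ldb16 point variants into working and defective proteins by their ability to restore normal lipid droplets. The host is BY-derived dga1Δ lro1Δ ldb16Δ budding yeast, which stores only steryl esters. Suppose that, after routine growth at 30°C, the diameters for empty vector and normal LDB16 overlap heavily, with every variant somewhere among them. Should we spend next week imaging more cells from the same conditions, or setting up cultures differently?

Each measured diameter comes from a droplet that the cell made and the microscope could resolve. In yeast storing only steryl esters, droplets at 30°C can be few and small, and even losing seipin or its partner Ldb16 can change them only mildly.

A rescue assay places each variant between two references, complete loss and full function. If those nearly coincide, a dead variant resembles a working one. More images sharpen the estimates but leave the gap just as narrow.

You therefore need conditions that separate the references. At 37°C this background makes more droplets, and Ldb16 loss gives a pronounced defect. Extra steryl ester probably contributes, although membrane lipids also change.

Inoculate at OD 0.1 in inositol-free synthetic medium with 20 g/L glucose, maintaining plasmid selection, and shake at 200 rpm and 37°C for 24 hours. Check viability, stain with BODIPY and image at super-resolution. Compare distributions in 0.05 µm bins, since tiny and supersized droplets can cancel in a mean.

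Choose the new cultures, and accept rescue only when empty vector and a sei1Δ control are both clearly abnormal.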